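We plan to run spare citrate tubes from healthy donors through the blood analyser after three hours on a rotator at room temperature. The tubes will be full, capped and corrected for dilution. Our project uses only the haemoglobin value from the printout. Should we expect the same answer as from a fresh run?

Yes, though a long hold is worth questioning, because blood stays active and its original constituents can turn into other things. Mouse blood on ice, for instance, can lose most of its plasma arginine, probably to an enzyme.

In your tubes, platelets will clump. Gentle rotation roughly doubles their three-hour loss in citrate, to about 30%, so mildly low platelet counts on the printout will probably come from normal donors.

But that can only mislead someone who uses the platelet count. Haemoglobin is measured by light absorption after the red cells are lysed, and clumping platelets neither make nor consume it. Keep your schedule, apply the usual factor of 1.1, and use the values.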